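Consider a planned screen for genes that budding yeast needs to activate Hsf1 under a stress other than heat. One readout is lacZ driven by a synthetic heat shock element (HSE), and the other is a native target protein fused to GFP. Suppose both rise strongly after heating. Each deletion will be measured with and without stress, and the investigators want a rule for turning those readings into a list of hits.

Begin with what is measured. A protein signal reflects transcription, translation, turnover and detection. For each reporter, define induction as F = stressed signal / matched mock signal, after correcting for background and cell amount.

A deletion's loss of induction is D = F(wild type) − F(deletion). If the deletion abolishes induction, its F is 1, so D = F(wild type) − 1. When wild-type F is already near 1, even complete loss gives D near zero. Requiring a clear loss in both reporters then rejects hits however good the other reporter is.

Heat cannot exclude this case, because F belongs to a particular stress and growth phase. In exponential BY4741, peroxide can induce HSE-lacZ while Hsp26-GFP and Btn2-GFP barely change. On thin evidence, glucose starvation can do the reverse, most clearly in stationary phase. The cause is unknown and laboratories report differing results, so F must be measured locally. The steps follow from this.

1. Test both reporters in three wild-type cultures at the intended growth phase. Include mock, heat and two stress doses, sampled early and late.
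2. Measure heat and peroxide at A600 0.2–0.8, since both responses can vanish in stationary phase. For heat, 42°C for 20 minutes works.
3. If only heat gives a response, examine target mRNA before reporting no detectable activation. If heat fails too, check density and the assay.
4. Keep a response seen by just one reporter as a candidate. Nothing in F identifies the regulator, so first try measuring target mRNA and mutating that promoter's HSEs. Do not credit Hsf1 if the mutation changes nothing.
5. A broken reporter also gives F near 1, so challenge deletions with a second stress. Heat will not always serve, since BY4741 lacking SIR2 loses lacZ induction by heat but retains it with peroxide.

Require agreement only when both wild-type ratios clearly exceed 1 at the same dose, time and phase. Otherwise, call hits with the reporter that responds.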